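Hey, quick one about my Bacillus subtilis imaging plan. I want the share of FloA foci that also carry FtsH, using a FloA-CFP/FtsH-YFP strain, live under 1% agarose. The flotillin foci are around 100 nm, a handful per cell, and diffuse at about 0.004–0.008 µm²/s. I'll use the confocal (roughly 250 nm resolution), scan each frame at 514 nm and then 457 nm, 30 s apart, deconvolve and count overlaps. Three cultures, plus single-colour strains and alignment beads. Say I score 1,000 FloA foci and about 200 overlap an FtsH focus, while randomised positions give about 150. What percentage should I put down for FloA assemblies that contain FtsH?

I wouldn't put down any percentage from this, either the raw 20% or the 5% above chance. The foci move too far between your two scans.

For diffusion in a membrane, the typical displacement is √(4Dt). With your coefficients and a 30 s gap, that is roughly 0.7–1.0 µm, three to four times your resolution and about the width of the cell. Only around 6–12% of foci would still lie within 250 nm of where they started, perhaps somewhat more given the curved, confined surface. So even if every FloA assembly carried FtsH, most would appear separate, and you could get something close to your 200 against 150. A small true share with less mobile foci could give that too. Beads correct the optical offset, and randomisation estimates chance overlap, but neither recovers partners that have moved.

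Acquire both colours simultaneously, using your single-colour strains to correct bleed-through, or switch lasers line by line. A delay under 0.1 s keeps movement to roughly 60 nm or less. Fixing the cells is another option if the foci survive it. You can also see the problem directly by imaging FloA-CFP twice, 30 s apart, and scoring it against itself, where the true answer is 100%.

Once the channels are effectively simultaneous, recount and estimate the share as (observed − random)/(1 − random), using fractions, and describe it as colocalisation at your optical resolution.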